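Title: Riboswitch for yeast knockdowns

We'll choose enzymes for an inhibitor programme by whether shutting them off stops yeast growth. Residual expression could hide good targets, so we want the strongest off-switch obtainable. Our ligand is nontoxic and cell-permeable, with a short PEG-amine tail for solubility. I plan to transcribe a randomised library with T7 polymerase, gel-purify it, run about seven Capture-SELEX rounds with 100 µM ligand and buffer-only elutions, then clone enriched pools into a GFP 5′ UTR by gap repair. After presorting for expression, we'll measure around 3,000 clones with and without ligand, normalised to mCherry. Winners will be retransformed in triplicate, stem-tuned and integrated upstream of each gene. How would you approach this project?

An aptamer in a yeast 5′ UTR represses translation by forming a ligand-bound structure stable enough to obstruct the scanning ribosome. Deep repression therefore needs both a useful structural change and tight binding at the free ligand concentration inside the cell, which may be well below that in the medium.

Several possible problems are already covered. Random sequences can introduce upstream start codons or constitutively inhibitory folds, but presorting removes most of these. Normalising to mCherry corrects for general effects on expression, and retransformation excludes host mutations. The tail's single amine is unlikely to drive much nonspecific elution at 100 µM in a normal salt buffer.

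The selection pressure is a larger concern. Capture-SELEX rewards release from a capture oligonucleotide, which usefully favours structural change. It also sets an entry condition, so it is worth asking which RNAs never reach the elution step. Each molecule must first pair its docking sequence with the oligonucleotide. Those that use this sequence in a stable fold of their own will be washed off, round after round. Such an RNA could still be stabilised greatly by ligand and block scanning very well. The selection thus removes a class of candidates for a reason that need not bear on repression, and neither a larger screen nor a different ligand concentration would restore them.

Whether that class contains the best switch is unknown, but the risk deserves action when residual expression could hide good targets. The PEG-amine tail offers a coupling site away from the ligand's core, permitting selection by binding alone. Because that does not favour switching, useful clones may be rare in a pool that appears inert, and passing the pool through capture afterwards would risk losing them again.

The library should therefore be split between the planned capture selection and a separate ligand-column selection of about ten rounds. Once capture hits begin repeating, the remainder of the 3,000-clone screen should go to late column pools, with the strongest individual outliers taken on to retransformation and stem tuning.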